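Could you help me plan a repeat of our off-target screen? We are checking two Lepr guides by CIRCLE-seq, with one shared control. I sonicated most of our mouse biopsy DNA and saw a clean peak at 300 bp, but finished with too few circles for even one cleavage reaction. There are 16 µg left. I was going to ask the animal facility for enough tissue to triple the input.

Hold that request and change the fragmentation step. A clean peak shows length, but cannot show whether the ends will ligate. Sonication may damage them, and a fragment survives only with adapters on both. That explanation is untested and the yield evidence is limited, so begin with a pilot.

First, exchange your sample into buffer without EDTA. Find the enzymatic digestion time that gives 300 bp, using KAPA HyperPlus on expendable DNA from the same extraction procedure.

Next, digest 4 µg, end-repair, A-tail and attach the stem-loop adapter. Apply lambda exonuclease and exonuclease I, followed by USER and polynucleotide kinase. Circularize at 5 ng/µL and finish with Plasmid-Safe DNase.

Then quantify the circles. Three reactions require 750 ng, so your total input must be 750 ng divided by the fraction recovered. Several percent is achievable, and 5% would mean 15 µg, including the pilot. Contact the facility only if the answer exceeds 16 µg.

Finally, cleave 250 ng per 100 µL with Cas9 and guide at 90 nM each.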